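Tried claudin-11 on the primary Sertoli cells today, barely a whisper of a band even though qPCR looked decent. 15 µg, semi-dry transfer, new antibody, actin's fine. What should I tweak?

Transfer is my first tweak, since claudin-11 is only about 22 kDa and good actin doesn't prove it stayed on the membrane. Use 0.2 µm PVDF, 20% methanol and no SDS, and try 15 V for 20 to 30 minutes. A second membrane behind the first will reveal blow-through.

Next is sample preparation. Scrape into buffer containing 1 to 2% SDS, sonicate, and load 30 to 40 µg on a 12 to 15% gel. Warm at 37°C for 30 minutes in reducing sample buffer, as boiling can aggregate claudins. If you saved the lysis pellet, solubilise and run that too.

The new antibody is also unproven, so try it overnight at 4°C at the strongest recommended concentration, with a more sensitive ECL. The most useful addition is a lane of adult brain, where myelin is rich in claudin-11. Start with about 5 µg and leave a gap beside it. If brain is also faint despite good transfer, change the antibody.

If brain is strong and your cells stay faint, check an uncut blot from a gradient gel, since some claudins run high as SDS-stable oligomers. That's a long shot here, so trust an upper band only if it falls with knockdown. Your cells may simply make little protein despite the mRNA. Try several days at confluence on Matrigel-coated inserts, with testosterone and FSH, and check for junctional staining by immunofluorescence.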